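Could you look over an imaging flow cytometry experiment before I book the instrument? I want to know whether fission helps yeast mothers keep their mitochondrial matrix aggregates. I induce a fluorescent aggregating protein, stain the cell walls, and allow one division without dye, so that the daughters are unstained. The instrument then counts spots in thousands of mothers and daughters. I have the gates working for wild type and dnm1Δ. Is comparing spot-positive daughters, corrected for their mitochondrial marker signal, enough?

Change the strain panel before you book. With fusion still active, dnm1Δ mitochondria become nets that concentrate aggregates. Daughters can then look as clean as wild type, or cleaner, even if fission aids retention. Thousands of events only make that misleading answer more precise, and marker correction fails because aggregates do not scale with mitochondrial mass.

1. Delete FZO1 in a dnm1Δ background and use this tubular strain as your test. That order protects mitochondrial DNA.
2. Build dnm1Δ mgm1Δ likewise. Its matrix is probably discontinuous, letting you probe the clustering that persists through the matrix.
3. Verify tubules and absent fission by microscopy, taking frames about ten seconds apart.
4. Induce for about 90 minutes and run all four strains, treating dnm1Δ as a shape control.
5. Film a parallel sample for at least 90 minutes, since snapshots cannot follow clustering.

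Expect more positive daughters in dnm1Δ fzo1Δ and the most in dnm1Δ mgm1Δ. Together with slower clustering, that supports a role for remodeling generally, as both also lack fusion. Altered cristae further complicate the Mgm1 result.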